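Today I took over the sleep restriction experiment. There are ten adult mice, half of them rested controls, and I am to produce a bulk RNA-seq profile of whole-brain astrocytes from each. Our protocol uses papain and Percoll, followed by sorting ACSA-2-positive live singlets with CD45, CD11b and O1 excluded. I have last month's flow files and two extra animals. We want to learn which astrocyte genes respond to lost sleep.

What will actually land in my tube? "Positive" covers both bright astrocytes and an intermediate population that brings endothelial and neuronal RNA. Few adult neurons will survive, but the sequencer also reads RNA from fragments, and those can look viable. Since sleep loss alters neuronal transcription, I could mistake that response for an astrocytic one.

So I must collect ACSA-2-high events only. I will keep the existing exclusions, draw high and intermediate gates on the old files, and use their separate positions on forward versus side scatter to refine the cut.

There is only limited marker evidence and no standard contamination figure, so the extra mice will provide unsorted, high-only and combined fractions for qPCR. If Syt1 or Pecam1 is poorly depleted in the high fraction, I will raise the cut. Then I will apply the same criteria to all ten animals, accepting some loss of dim astrocytes.

After sequencing, I want log2 transcripts per million to be high for Aldh1l1 and Aqp4 and very low for Snap25, Syt1, Pecam1, Tie1, Mog, Pdgfra and Pdgfrb.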